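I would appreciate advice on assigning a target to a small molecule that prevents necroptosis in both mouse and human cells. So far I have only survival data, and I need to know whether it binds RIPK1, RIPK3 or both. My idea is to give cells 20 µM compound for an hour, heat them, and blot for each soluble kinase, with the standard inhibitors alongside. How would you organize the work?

A quick verdict of "RIPK1 only" from those blots could mislabel a dual inhibitor. Even GSK′872, the standard RIPK3 inhibitor, leaves endogenous RIPK3 melting indistinguishably from vehicle in both species, so it cannot serve as your positive control.

Keep the cellular experiment for RIPK1, and obtain species-matched recombinant RIPK3 kinase domains now. Measure stabilization with SYPRO Orange, titrating down from 30 µM, then confirm by ATP-site competition. Include GSK′872, which does bind in these formats. Conclude that your molecule probably misses the domain only when the reference registers in both and yours in neither.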